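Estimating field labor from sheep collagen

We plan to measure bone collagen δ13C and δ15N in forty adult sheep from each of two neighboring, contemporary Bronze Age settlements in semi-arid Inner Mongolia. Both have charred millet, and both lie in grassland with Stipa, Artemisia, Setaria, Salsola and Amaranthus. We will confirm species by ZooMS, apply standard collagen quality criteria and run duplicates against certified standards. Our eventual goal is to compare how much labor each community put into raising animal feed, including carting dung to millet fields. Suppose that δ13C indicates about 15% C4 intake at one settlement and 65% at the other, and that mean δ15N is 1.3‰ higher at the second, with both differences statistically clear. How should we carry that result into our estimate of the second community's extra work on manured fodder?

Setaria, Salsola and Amaranthus are the difficulty here, because all three include common C4 plants that sheep will eat. Reading collagen δ13C as millet works well where the wild vegetation is almost entirely C3 and the crop is the only plausible C4 source. Around your settlements, a flock could take in a great deal of C4 carbon without anyone growing it. Charred millet shows that the crop was available at both places, but not that sheep ate it.

The nitrogen looks like independent support, but it may have the same cause. Higher δ15N suggests manuring most convincingly on moist soils with a low, even baseline. In dry grassland, saline patches and ground enriched by livestock lose light nitrogen readily, and their plants can differ from nearby steppe by more than 1.3‰. Those are also the places where Salsola and Amaranthus thrive. Sheep grazing salty flats or weedy ground around pens could therefore show both of your shifts, with no fodder raised at all.

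Some other explanations can be set aside. ZooMS deals with confusion between sheep and goats, using adults largely removes the nursing signal, and your quality criteria and standards make decay or analytical error unlikely. Neighboring, contemporary sites should also share a climate, although they need not share soils or pastures. Forty animals each will establish the dietary difference well, but more animals cannot identify its source.

Even if the plants were manured millet, the work involved would remain open. Sheep can graze stubble from a crop grown for people and drop their dung on the field themselves. Their collagen could look much like that of animals fed on a crop that took weeks of carting and cutting.

I would therefore not carry this result into the labor estimate as a quantity, or even as evidence that the second community worked harder. I am confident that these measurements alone cannot support that step, though manured fodder remains possible. Report greater C4 intake and a modestly higher δ15N, and let any labor model include zero extra work. Before attributing the difference to fodder, look for millet chaff or stems in dung and pen deposits, and compare δ15N in the charred millet with wild plant remains from each site, allowing for charring.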